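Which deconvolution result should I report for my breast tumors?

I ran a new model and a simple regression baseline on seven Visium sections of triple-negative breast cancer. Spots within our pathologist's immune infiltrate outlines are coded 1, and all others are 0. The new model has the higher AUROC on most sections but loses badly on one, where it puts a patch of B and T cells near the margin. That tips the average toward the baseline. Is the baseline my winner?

Naming the baseline now could reward it for missing real lymphocytes. Pathologists sometimes leave out an entire infiltrate, and your coding would turn each correct detection there into an error.

See whether an H&E-only lymphocyte classifier also highlights that margin. Then audit all seven sections. From both models, pool the unoutlined spots exceeding their section's Q3 + 1.5 × IQR of predicted proportion. Add an equally large random sample of other spots, along with outlined positives. A second pathologist, blinded to groups and predictions, should rate shuffled spot-sized crops as low, middle or high.

Code those ratings 1 to 3 and run a one-sided rank-sum test of candidates against random spots. Ratings above random and comparable to the positives support an omission. Ratings near random suggest false signal, possibly from diffused transcripts.

With the positive grade chosen beforehand, report AUROC as originally labeled, after correcting reviewed spots, and after dropping disputed ones. If the order flips, say the comparison is unresolved. Never relabel the patch on the model's word alone.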